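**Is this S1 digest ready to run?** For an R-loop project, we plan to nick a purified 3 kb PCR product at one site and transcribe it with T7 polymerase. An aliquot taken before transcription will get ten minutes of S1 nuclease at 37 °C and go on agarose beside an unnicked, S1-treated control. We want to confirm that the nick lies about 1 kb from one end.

**Best answer:** You are locating a structure by where an enzyme cuts, which can mislead if the enzyme also eats into what should remain. That is a real concern with R-loops. S1 can misplace their boundaries, possibly by attacking the RNA–DNA hybrid, so they are mapped with mung bean nuclease (5 U per 100 µl, overnight at 37 °C), which largely spares it.

For that trouble to arise, though, there must be a hybrid in the tube. Your aliquot is PCR product that has never been transcribed. It offers only a nick in a DNA duplex, and S1 cuts readily opposite nicks. Run the digest as written, and look for bands near 1 and 2 kb that the control lacks.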